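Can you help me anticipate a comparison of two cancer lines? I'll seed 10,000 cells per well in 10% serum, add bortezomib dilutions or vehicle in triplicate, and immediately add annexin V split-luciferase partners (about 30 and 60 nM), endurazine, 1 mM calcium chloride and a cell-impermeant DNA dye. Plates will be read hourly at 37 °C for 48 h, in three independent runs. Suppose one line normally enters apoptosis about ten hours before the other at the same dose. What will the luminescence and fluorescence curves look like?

Luminescence appears when the two annexin partners bind neighbouring phosphatidylserine on the cell surface and reconstitute luciferase. Fluorescence appears when the membrane later fails and admits the DNA dye, so the two signals report successive stages of death.

One concern is that two days with annexin could harm the cells or alter their response. However, healthy cells expose little phosphatidylserine, the proteins remain largely outside them, and 30–60 nM is a low concentration. Binding mainly follows commitment to apoptosis. To obscure the comparison, the reagent would have to shift one line by many hours relative to the other, which is implausible. Vehicle wells would also reveal overt toxicity.

Substrate exhaustion is another possibility, but endurazine releases substrate gradually and suits this duration. Some late drift may affect signal height without erasing a ten-hour difference in onset.

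At effective doses, each line should therefore show a low baseline followed by rising luminescence, with fluorescence rising some hours later as secondary necrosis begins. The earlier line's luminescence should rise about ten hours before the other's. Its fluorescence should also lead, although that gap depends on how long each line keeps its membrane intact. Luminescence may plateau or decline late, while fluorescence generally climbs to a plateau. Lower doses should give later, weaker responses, and vehicle wells should stay comparatively low, perhaps creeping up as they become crowded. Onset relative to each line's own vehicle is the best comparison, because peak heights also depend on cell size and number.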